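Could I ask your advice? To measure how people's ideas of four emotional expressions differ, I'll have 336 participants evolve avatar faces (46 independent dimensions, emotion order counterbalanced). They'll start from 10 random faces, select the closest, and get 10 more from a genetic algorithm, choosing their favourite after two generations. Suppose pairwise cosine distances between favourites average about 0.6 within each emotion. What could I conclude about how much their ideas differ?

Let's sit where a participant sits. We have a happy face in mind, see ten random faces and pick the least wrong. We wait, see its offspring, and choose again. Our idea probably holds steady over those minutes, but we must stop after only twenty or thirty faces, in a space with 46 dimensions. Our favourite still largely reflects what we happened to be offered.

Now let's give everyone exactly the same target. Could chance alone leave us 0.6 apart? With dimensions centred on zero, a random face has a cosine similarity to the target of zero, give or take 0.15. The best of ten reaches roughly 0.23, and two more rounds might optimistically reach 0.5. Two independent searchers then have a similarity near 0.5 squared, giving a distance of roughly 0.75. All-positive coordinates would lower that figure, but search noise could clearly be as large as our whole result.

So we couldn't tell from 0.6 how much people's ideas differ, or whether they differ at all. We should simulate identical targets through the actual algorithm, add generations until those runs converge, and have people repeat each emotion from fresh starts. The excess of between-person over within-person distance is then our evidence for differing ideas.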